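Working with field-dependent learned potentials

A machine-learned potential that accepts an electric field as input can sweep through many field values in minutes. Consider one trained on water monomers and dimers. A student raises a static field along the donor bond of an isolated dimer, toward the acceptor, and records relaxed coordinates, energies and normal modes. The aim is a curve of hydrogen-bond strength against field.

The coordinates offer a tempting shortcut, but the contact length can remain almost level while the pair becomes considerably harder to separate. Contact stiffness is also an unsafe substitute, since the curvature of a well does not determine its depth.

The curve should instead show D(F) = E_donor(F) + E_acceptor(F) − E_dimer(F). Follow a single dimer conformer, and at every field relax a lone water molecule with its dipole aligned. Twice its energy supplies the first two terms. Reusing the zero-field value would credit the hydrogen bond with stabilization that separate molecules enjoy anyway. The caption should explain that D includes monomer deformation and reorientation.

For supporting evidence, identify the donor O–H stretch by its atomic motions and plot ν(F) − ν(0), with the monomer's shifts as a control. Above about 0.5 V/Å, a deepening red shift generally accompanies rising D. Around that field, the frequency may fall while binding stalls or slips, and the energy takes precedence.

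These patterns are known for only a few isolated dimers and may not hold in liquids. Check several points, especially near the onset, with coupled-cluster calculations.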